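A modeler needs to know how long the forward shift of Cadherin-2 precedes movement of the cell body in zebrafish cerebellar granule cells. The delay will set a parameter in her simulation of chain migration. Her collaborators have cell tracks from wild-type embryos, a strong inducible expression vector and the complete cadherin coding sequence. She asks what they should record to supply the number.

Start with what produces the signal. Each labeled cell contains native cadherin plus added reporter, so the measured delay is useful only if that addition leaves movement unchanged.

A full-length fusion adds both adhesion and catenin-binding tails, and can arrest migration. Removing adhesion alone leaves tails that probably draw catenins away from working cadherin. That is a dominant-negative architecture, so any delay could come from impaired cells. Both connections must therefore go, and localization must come from sideways pairing with native cadherin.

This dictates the construct. Retain the signal peptide, prodomain and first extracellular repeat, EC1. Remove EC2–EC4. Retain EC5, the transmembrane segment and the adjoining charged residues, then put mCherry in place of the remaining tail.

Because support for this design is limited, verify normal migration in bright cells, plus colocalization and co-immunoprecipitation with differently tagged full-length cadherin.

Now calculate, for each frame, F = fluorescence in the front third / whole-cell fluorescence. For each step, delay = time the cell body starts moving − time F starts rising. Treat this as a proxy for native timing.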